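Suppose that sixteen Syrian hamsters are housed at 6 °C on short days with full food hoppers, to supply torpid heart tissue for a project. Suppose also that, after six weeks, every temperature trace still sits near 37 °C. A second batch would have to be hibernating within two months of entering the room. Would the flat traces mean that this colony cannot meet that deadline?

No. A trace shows torpor only after onset, and cold with short days takes about three months. Six flat weeks are therefore expected.

Onset also depends on the schedule. Three weeks at 5 °C with 8 hours of light, then 10, 5 and thereafter 3 g of food daily in those conditions, starts almost all in about a month in one outbred stock, probably through food shortage.

It follows that the deadline may be reachable. If underfeeding suits the tissue work, pilot that whole schedule in 115–135 g animals beside fed controls, with rescue rules. Adopt it if they enter early and keep rewarming.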